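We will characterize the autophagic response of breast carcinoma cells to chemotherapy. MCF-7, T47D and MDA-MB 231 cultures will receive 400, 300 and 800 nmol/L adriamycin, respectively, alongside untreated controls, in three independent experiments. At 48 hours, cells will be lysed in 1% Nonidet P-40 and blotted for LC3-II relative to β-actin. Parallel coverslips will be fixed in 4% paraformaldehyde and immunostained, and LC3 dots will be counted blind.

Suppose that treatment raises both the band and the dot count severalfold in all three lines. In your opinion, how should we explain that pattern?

I picture a cell taking up adriamycin. Within hours the drug is concentrated in its nucleus, topoisomerase II is trapped and DNA breaks accumulate. The cell arrests, and its stress signalling favours autophagosome formation. At 48 hours and these doses, many cells should still be attached and mounting that response.

Could the cell instead be failing to clear its autophagosomes? Both readouts measure the standing pool, so their agreement cannot exclude this. Adriamycin is a weak base and some does enter lysosomes. But to explain a severalfold rise alone, it would have to remove most of the clearance capacity in all three lines. Chloroquine is usually used at tens of micromolar to do that, whereas these cells see 0.3–0.8 µM of a drug largely captured by DNA. Some slowing over two days is possible, but I think a dominant block is less likely than induction.

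I also wonder whether the drug's own red fluorescence could pass for dots. It is mostly nuclear, however, and could not produce the LC3-II band, so it cannot explain the pattern.

I would explain the result as autophagosome accumulation, most likely because adriamycin induces autophagy as a stress response in all three lines. Before describing it as increased flux, I would add about 100 nM bafilomycin A1 to treated and untreated cultures for the final two to four hours. I expect a larger LC3-II increment in treated cells, whereas little further rise would indicate stalled clearance. The pattern does not say whether autophagy protects the cells or helps kill them.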